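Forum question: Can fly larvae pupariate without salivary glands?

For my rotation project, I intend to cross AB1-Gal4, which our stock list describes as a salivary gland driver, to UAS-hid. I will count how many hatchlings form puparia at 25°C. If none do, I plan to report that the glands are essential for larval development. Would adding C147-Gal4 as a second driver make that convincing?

Best answer: Most people would start with those two stocks, but both leave no surviving larvae with hid, as do T155- and 34B-Gal4. They presumably kill cells in other, vital tissues too. Your report would be wrong, since larvae with no detectable glands can pupariate.

You can get such larvae with the GawB-derived hsp70-Gal4 insertion on chromosome three. Left unheated, it is active in the glands throughout larval life and undetectable elsewhere. Cross it to a stock carrying UAS-hid and UAS-GFP.nls, and never heat-shock the progeny. Your 25°C is suitable, and staying under 30°C is simply a safety margin. Fresh, moist yeast paste works as food, though other diets might also do.

Set up AB1 alongside, and cross both drivers to the reporter alone as well, because hid can destroy the cells that would betray stray expression. Rear about 50 hatchlings per cross, check siblings at each instar for gland loss and misplaced green nuclei, and count puparia. Skip C147, and build the project on unheated hsp70-Gal4 once it passes those checks.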